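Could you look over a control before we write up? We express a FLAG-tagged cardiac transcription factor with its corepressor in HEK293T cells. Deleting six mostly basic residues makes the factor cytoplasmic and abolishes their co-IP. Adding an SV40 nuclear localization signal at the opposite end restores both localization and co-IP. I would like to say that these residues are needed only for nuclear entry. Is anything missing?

Your rescue leaves the binding role unresolved. You removed one basic motif and supplied another, which might replace it in binding, even from the opposite end. That explanation is untested, and nobody knows how often rescue misleads, but you can check your own motif.

Align it to the four-residue core of a classical monopartite nuclear localization signal (NLS). Importin depends on the basic first, second and fourth residues and is most tolerant at the third. In the full-length factor, with no added NLS, change only that third residue. Make one alanine mutant and one with a milder substitution. Confirm by imaging that each stays nuclear, then run their co-IPs beside wild type and the deletion.

If a nuclear mutant loses the corepressor, the motif contributes to association beyond import, despite your rescue. That would not establish direct contact or a role in the heart. If both mutants retain the corepressor, say only that position three tolerates those changes, because the basic residues could still do both jobs.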